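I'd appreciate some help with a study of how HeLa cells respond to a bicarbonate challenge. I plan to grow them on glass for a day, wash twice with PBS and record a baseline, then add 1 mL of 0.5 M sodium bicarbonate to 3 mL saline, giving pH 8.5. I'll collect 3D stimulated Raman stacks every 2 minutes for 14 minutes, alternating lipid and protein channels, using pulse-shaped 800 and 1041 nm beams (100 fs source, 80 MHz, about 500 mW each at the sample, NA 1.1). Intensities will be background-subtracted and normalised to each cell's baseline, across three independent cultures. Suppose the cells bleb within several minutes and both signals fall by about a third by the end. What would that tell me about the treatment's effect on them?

Stimulated Raman intensity reflects the concentration of vibrating bonds within the focus. It falls when material leaves, but also when a cell swells, moves or detaches. Neither this signal nor blebbing identifies the cause of an injury.

The main competing cause is the illumination. About 1 W in total at NA 1.1 is roughly ten times the power commonly used for live cells, and each beam delivers about 6 nJ per pulse. Pulse shaping may lower the peak intensity, but multiphoton damage rises steeply with power, and repeated stacks expose the whole cell about eight times. Even allowing for fast scanning, this could readily cause blebbing and leakage within minutes. Normalising to baseline cannot correct it, because light dose accumulates alongside treatment time. Cells given no bicarbonate could well look the same.

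The addition also raises osmolarity from roughly 300 to 450 mOsm/L and sodium by more than half. That is enough to change cell shape independently of pH, although shrinkage should initially raise the signals, so it explains their fall less well.

The result would therefore show that cells were stressed during the recording, without establishing that bicarbonate was responsible or that a third of their lipid and protein was lost. Photodamage is likely to contribute and could account for everything. The deciding controls are saline-treated cells scanned identically and bicarbonate-treated cells imaged only at the end. Power should be reduced, probably to tens of milliwatts, until untreated cells remain stable, and an osmotically matched neutral solution should then be compared with the bicarbonate.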